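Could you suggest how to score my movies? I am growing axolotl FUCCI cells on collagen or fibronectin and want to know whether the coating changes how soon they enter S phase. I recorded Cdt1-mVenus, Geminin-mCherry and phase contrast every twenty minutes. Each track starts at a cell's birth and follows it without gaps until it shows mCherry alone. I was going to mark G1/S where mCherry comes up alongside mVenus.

Mark G1/S at the first frame in which an mVenus-only nucleus gains sustained mCherry, just as you proposed. Use one threshold above background for both coatings, subtract the birth time, and compare those intervals across independent cultures. Describe the result as time to reporter onset, since fluorescence takes a while to become detectable.

Having both colors is ambiguous when a cell's history is unknown, as in a fixed section. The axolotl Cdt1 probe can return before division, which creates another overlap at G2/M. In that setting you would give EdU for longer than G2 plus M, ending at fixation, and call unlabeled double-positives G1/S and labeled ones G2/M.

Your tracks run unbroken from birth to the mCherry-only stage. The overlap you are marking follows G1 directly, and each track ends before the later overlap could begin. EdU is unnecessary for this assignment.

Not every lab reports the same reporter behavior, so plot several traces and confirm that they run from mVenus through both colors to mCherry. Then score the full set.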